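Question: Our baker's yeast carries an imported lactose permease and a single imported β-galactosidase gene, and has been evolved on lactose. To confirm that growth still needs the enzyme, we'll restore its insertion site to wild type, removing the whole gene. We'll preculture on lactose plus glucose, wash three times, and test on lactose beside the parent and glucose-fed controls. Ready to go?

Best answer: Leftover glucose could mimic growth, but three washes remove it.

Your starter does contain the test substrate, which can favour cells that regain its use. Such quiet selection probably also explains why dividing T cells with silent HIV copies displace those with active ones. In enolase-deficient E. coli, serA revertants probably accumulate suppressors on glycerol plus succinate, so xylose should replace the glycerol.

That precaution matters when suppressors are common, as when many point mutations can break an enzyme's feedback control. Your revertant has lost an entire enzyme, and baker's yeast has no β-galactosidase of its own to deregulate. Keep the lactose and glucose preculture, wash, and run the comparison as written.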